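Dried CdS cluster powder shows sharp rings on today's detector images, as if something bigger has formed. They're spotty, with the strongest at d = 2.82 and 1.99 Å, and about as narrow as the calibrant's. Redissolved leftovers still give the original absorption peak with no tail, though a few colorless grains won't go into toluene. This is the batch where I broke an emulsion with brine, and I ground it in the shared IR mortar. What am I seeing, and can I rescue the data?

You're almost certainly seeing sodium chloride from the brine. Those spacings match its 200 and 220 reflections, and narrow, spotty rings come from a few large crystallites. The colorless insoluble grains fit too, while the unchanged absorption says your clusters survived. KBr from the IR mortar would instead give strong lines at 3.30 and 2.33 Å.

To confirm, look for further NaCl lines at 1.63, 1.41 and 1.26 Å, plus a weak one at 3.26 Å. The isolated grains should also dissolve in a drop of water.

The data are probably recoverable. Go back to the 2D images and mask the spots before integrating, using azimuthal outlier rejection or median filtering, both available in pyFAI. This works because the cluster scattering is smooth around each ring. Mask saturated pixels and their halos generously, and check subsequent frames for ghost spots. Then inspect the integrated pattern near Q = 2.23 and 3.16 inverse angstroms for leftovers.

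If sharp peaks remain, include NaCl as a second phase with its lattice parameter near 5.64 Å, bearing in mind that spotty rings give unreliable intensities. Avoid cutting out whole Q ranges if you're making a PDF, since gaps create ripples. Residual salt will show in G(r) at 2.82 and 3.99 Å and as oscillations persisting beyond the cluster diameter. The 3.99 Å peak overlaps your first Cd to Cd distance, so fix the salt scale by fitting at high r first.

If you still have beamtime, the cleanest fix is to dissolve the leftovers in dry toluene, spin out the grains, and pass the solution through a 0.2 µm PTFE filter. Dry it gently, recheck the absorption, and reload without the shared mortar. If there's no time for that, translate the capillary to a less spotty position. Next time, break the emulsion by centrifuging.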